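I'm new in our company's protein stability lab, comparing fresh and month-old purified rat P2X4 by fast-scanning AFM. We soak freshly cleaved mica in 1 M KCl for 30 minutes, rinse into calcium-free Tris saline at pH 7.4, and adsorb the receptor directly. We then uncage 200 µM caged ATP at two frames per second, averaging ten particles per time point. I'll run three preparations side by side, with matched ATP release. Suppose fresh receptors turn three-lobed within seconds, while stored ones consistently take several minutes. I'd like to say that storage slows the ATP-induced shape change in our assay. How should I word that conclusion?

We can read a shape change from fast AFM when the protein stays attached, presents a recognisable face and changes more slowly than we scan. P2X4 is a trimer with a large extracellular domain, so three lobes are a sensible thing to score. Two frames per second would miss millisecond gating, but we are separating seconds from minutes, which is comfortably within reach.

We should think about the surface, since these receptors sit directly on mica without a bilayer. Potassium treatment changes how strongly mica holds protein, and that contact could restrain movement or affect how clearly we see lobes. Both samples meet the same surface and buffer, though. If aged protein sticks differently and responds late for that reason, storage has still caused the delay in this assay. It would only undermine us if we claimed slower gating in a membrane. The calcium-free buffer is similarly a shared condition.

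Could we be seeing unequal stimulation or a deteriorating tip? ATP release is matched, which deals with the first. A blunt tip can hide lobes, but it would hardly pick out the stored sample across three side-by-side preparations and then reveal its lobes minutes later. Longer scanning might itself contribute to the late shape, yet the stored receptors would still have failed to respond in the first seconds, when both samples had received equal scanning.

Averaging ten particles limits what we can say about individuals, because a gradually sharpening average could reflect slow movement or abrupt switches after variable waits. Either way, the population changes later. With the preparation as our replicate, a consistent gap this large supports the comparison without a fitted rate constant.

If the results come out that way, we can confidently write: "In our AFM assay of mica-adsorbed rat P2X4, one month of storage slowed the ATP-induced appearance of the three-lobed form from seconds to several minutes (three preparations, matched ATP release, ten particles averaged per time point)."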